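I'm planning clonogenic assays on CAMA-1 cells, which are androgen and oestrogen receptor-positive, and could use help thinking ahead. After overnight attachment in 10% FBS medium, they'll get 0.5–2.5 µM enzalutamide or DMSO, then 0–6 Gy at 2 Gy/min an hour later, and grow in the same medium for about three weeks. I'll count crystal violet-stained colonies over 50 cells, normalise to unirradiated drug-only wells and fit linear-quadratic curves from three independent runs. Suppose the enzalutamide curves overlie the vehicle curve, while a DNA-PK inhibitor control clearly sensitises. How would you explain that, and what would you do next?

Let's draw the timeline first. One hour lets enzalutamide engage the receptor, but is too short to deplete most repair proteins or redistribute the cell cycle. Could we miss sensitisation that way? The drug stays on through repair and the following divisions, so we would only miss an effect that depended almost entirely on prior conditioning. That is possible, but less likely than little dependence on androgen signalling.

Next, is the receptor blocked? Ordinary 10% FBS supplies little androgen, so 2.5 µM should compete effectively. Our drug-only normalisation accounts for reduced plating efficiency, and the DNA-PK inhibitor shows that we can detect impaired repair.

We would read the overlapping curves as a real lack of radiosensitisation by enzalutamide in CAMA-1 under these conditions. Having the receptor doesn't mean needing it to survive radiation, particularly in cells driven mainly by oestrogen signalling. Next, we'd confirm suppression of an androgen-responsive transcript such as SEC14L2, then try receptor knockdown or degradation and a second double-positive line to see how far the result extends. A 24-hour pretreatment arm would cheaply cover scheduling, though we'd expect that curve to overlap too.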